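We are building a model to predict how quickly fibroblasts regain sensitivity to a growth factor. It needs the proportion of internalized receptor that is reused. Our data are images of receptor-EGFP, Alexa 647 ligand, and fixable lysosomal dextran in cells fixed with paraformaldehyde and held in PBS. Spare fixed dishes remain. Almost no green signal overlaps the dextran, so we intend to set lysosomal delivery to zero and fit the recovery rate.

That parameter depends on how molecules become signal. Background-subtracted intensity is I = bNf, where b is brightness per fluorescent tag, N counts intact tags, and f is their fluorescent fraction.

Protonation switches EGFP off. With a pKa near 6, the ratio of dark to bright tags is 10^(6 − pH), so f = 1/(1 + 10^(6 − pH)). This gives about 0.09 at pH 5 and 0.96 at pH 7.4. Low intensity therefore implies few tags only when f is high, and fixation with neutral storage does not guarantee visible GFP.

To bring f near one, permeabilize spare dishes with 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Image treated and untreated dishes identically in neutral buffer, comparing GFP within dextran masks. Newly visible signal rules out zero delivery, which would overstate reuse.

This check is necessary because unmasking has only qualitative support and residual acidity is unconfirmed. Do not simply divide by an assumed f. Digested tags remain uncounted, so add protease-inhibitor and total-receptor time courses before fitting recovery.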